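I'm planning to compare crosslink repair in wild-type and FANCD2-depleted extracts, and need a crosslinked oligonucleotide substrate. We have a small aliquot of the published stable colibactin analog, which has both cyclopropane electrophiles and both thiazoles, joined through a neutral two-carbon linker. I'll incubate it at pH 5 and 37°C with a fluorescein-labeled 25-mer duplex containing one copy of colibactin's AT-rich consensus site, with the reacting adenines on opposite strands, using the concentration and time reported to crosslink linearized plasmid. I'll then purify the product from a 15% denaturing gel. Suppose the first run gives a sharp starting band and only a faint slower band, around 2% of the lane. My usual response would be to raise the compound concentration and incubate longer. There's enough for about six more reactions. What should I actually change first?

Let's first ask whether we made the crosslink and then lost it. Alkylated adenines can depurinate, especially with acid and heat, which is a reason to be wary of longer incubations. But extensive damage should tend to give shorter fragments or smearing, and we have a sharp starting band. That doesn't exclude some loss, but it favors poor formation. The pH is a weak suspect because mild acid favors this chemistry, and a typical 25-mer should stay paired at 37°C with adequate salt.

Does the plasmid result mean we only need to push harder? One crosslink anywhere among thousands of base pairs holds a plasmid's strands together, so it can score as fully crosslinked even when each site reacts rarely. We need efficient reaction at one site, which those conditions never demonstrated.

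So we should ask why this compound would favor our site. The consensus belongs to natural colibactin, whose unstable center is thought to carry a protonated nitrogen. A positive charge there suits the narrow, strongly negative minor groove of AT-rich DNA. Our analog keeps the electrophiles and thiazoles but has a neutral linker in that position. It may therefore have gained stability at the expense of the binding that places both electrophiles beside our adenines. More compound might raise the yield somewhat, but would not restore recognition, and could add monoadducts and crosslinks elsewhere. That is a poor use of six reactions when we need a defined repair substrate.

I would change the crosslinking agent first. We should save the analog and incubate the same duplex with live pks-positive E. coli, which supply native colibactin as they make it, alongside a pks-negative control to identify the specific band. We should also load the gel without boiling, to preserve the product. I'm moderately confident in this, since the linker explanation is an inference that one faint band cannot prove.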